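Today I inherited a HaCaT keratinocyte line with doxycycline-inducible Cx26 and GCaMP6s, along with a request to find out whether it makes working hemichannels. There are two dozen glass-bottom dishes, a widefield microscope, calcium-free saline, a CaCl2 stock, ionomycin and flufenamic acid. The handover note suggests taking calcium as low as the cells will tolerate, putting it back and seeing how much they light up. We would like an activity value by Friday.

Going as low as possible could make working channels look nearly inactive. Low Ca2+ does open them, but the returning Ca2+ closes them again, so direct entry probably explains only the spike in the first 20 seconds. The bulk of the integrated light comes from a wave that tops out two or three minutes later. Even 20 µM during preincubation can be too low for that wave to appear. I want a buffer that protects it.

The day before imaging, I'll add doxycycline, allowing about 24 hours so that leaky channels do not kill the cultures. Confluent dishes will then spend 15 minutes at room temperature in saline made up to 60 µM Ca2+. Little is known about how the threshold varies among lines, so my first dishes will cover 20, 60 and 100 µM, with and without 100 µM flufenamic acid. The best separation decides which I use. Uninduced dishes will show the background response.

Each dish gets one run. I'll collect a frame every second, take 20 seconds of baseline, bring Ca2+ to 2 mM and continue for ten minutes. The wave needs more than about 0.5 mM, and the area levels off at 1–2 mM. Last comes about 0.4 µM ionomycin, which should clearly outshine both peaks if the indicator had room to spare.

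To get the value, I'll average F − F0 over cells, with F0 the baseline, scale it by the peak ionomycin increase, and integrate between calcium addition and ionomycin addition. If blocked traces sink below baseline, I'll verify the inhibition by dye uptake.

A two-phase response that depends on induction and shrinks with blocker will support working hemichannels, though its area may not scale linearly with activity. A spike alone sends me back to my starting and final Ca2+. Store depletion is only a guess at why the wave fails, and thapsigargin pretreatment could probe that later.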